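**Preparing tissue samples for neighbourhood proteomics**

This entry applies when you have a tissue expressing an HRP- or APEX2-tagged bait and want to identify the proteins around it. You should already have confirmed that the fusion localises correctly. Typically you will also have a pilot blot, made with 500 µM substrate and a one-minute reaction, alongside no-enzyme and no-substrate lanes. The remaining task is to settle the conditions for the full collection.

Biotin marks wherever enzyme-generated radicals finally react. When produced in excess, they appear to saturate local targets and reach matrix micrometres away, even with clean control lanes.

1. Image bait and biotin through the whole tissue, because cropped views hide distant label. Include a bait far from matrix, since basal baits look right regardless.
2. Test 500, 50, 40, 20 and 10 µM substrate, because reducing radical output matters most. Hold loading at 30 minutes and the reaction at one minute with 1 mM peroxide. A 15-second reaction is another way to reduce output.
3. Score each cell as R = (bait-domain intensity − background) / (matrix intensity − background), since brightness alone misleads. Require high R, coincident peaks and consistent detection.
4. If you suspect matrix labelling, treat labelled, fixed tissue with 0.05% collagenase for 30 minutes, which should remove that signal.
5. Start again for each preparation or compartment, because suitable doses differ severalfold.
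6. Image the final conditions before collecting. These starting values rest on limited HRP imaging, without confirmation for APEX2 or by mass spectrometry.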